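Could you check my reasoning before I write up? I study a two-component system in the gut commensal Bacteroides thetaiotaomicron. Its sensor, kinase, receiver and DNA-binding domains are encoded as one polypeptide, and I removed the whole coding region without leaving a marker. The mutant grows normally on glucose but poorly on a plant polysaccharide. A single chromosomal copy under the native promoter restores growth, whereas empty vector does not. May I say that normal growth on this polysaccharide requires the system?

A rushed claim of this kind can blame the absence of a system for harm done by its surviving half. That risk arises when kinase and regulator are separate proteins and only one is deleted. The other may signal inappropriately, and complementation cannot reveal this because it restores the partnership along with the function. Such cases need a mutant lacking both.

Your kinase and regulator are parts of one protein, and you removed all of it. There is no surviving half, so the ordinary interpretation of deletion and rescue holds, and you need no further mutant.

Prepare the figure from independent cultures of the wild type with empty vector, the mutant with empty vector and the complemented strain, grown together on each carbon source. Report growth rates and final densities, with confidence intervals for the differences from wild type. The glucose curves argue against general sickness, while rescue ties the defect to the deleted gene. Then state that the system is required for normal growth on this polysaccharide in your medium.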